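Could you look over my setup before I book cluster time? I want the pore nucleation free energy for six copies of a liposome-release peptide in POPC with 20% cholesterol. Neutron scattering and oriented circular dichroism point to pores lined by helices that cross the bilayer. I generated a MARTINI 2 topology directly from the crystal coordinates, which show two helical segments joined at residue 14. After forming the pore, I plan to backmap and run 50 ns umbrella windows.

Regenerate the topology first, with all residues helical. Your measurements support spanning helices, whereas a turn at residue 14 removes dihedral restraints and lets peptides enter doubled over. Straightening can take microseconds, so your windows could give a steady profile that is tens of kJ/mol too high. Natural bending remains possible after backmapping.

Adsorb the peptides on one leaflet. Use ξ, the smoothed fraction of transmembrane cylinder slices containing water or phosphates, and pull to 0.7 over 50 ns at 30,000 kJ/mol. Hold for 5 µs, which matters especially with cholesterol. If no peptide lines the defect, restart 0.025 higher. Continue to 1 in steps of about 0.1, each lasting 500 ns, and equilibrate every extracted window for 500 ns.

Tally spanning and U-shaped peptides on both sides of the conversion. Drop each atomistic window's first 10 ns before weighted histogram analysis, and include three independent preparations and a bare membrane.

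Other groups have had mixed results with this assignment, so check your peptide with a separately reported hinged run if your allocation allows.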